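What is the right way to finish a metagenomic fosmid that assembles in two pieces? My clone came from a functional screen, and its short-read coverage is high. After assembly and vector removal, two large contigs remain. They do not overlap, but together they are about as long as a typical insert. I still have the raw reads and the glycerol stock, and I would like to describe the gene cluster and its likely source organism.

First establish whether you have one insert. Ligation can create a circle with two unrelated inserts separated by two complete backbones. Short-read assembly merges the backbones, and stripping vector leaves what looks like an ordinary gap.

Length cannot reassure you. Lambda packaging takes roughly 38 to 52 kb in total, so 32 kb of insert fits with either one 8 kb backbone or two. Double constructs occur, although their frequency is not established.

1. Work from a restreaked colony, since a mixture of two clones can mimic this structure.
2. Count contig ends adjoining vector, using reads from before vector removal. One interrupted insert predicts two, while two inserts or two mixed clones predict four.
3. Divide median vector depth by median insert depth. Expect about one for a single backbone and two for a double construct. Coverage bias makes this only suggestive, and pooling without barcodes invalidates it. Both this check and the junction count rest on geometry and have not been validated.
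4. Obtain long reads and assemble the whole circle with vector retained. This is the decisive step. Require reads that cross each entire backbone and reach unique sequence on both sides.
5. Confirm with a digest that distinguishes the alternatives. An enzyme cutting once per backbone and nowhere else gives one fragment for an ordinary fosmid and two for a double construct. The sizes should sum to your assembled length.

If vector separates the inserts, annotate and classify each independently, and treat edge genes as possibly truncated by cloning. Either insert could cause the phenotype, so subclone or express the candidates.

If reads or a sequenced PCR product join the contigs without intervening vector, treat them as one insert. Gene order within each contig is informative either way.

Meanwhile, write: "The clone yielded two contigs, representing either one interrupted insert or independently cloned fragments. Their linkage in the source DNA is unknown."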